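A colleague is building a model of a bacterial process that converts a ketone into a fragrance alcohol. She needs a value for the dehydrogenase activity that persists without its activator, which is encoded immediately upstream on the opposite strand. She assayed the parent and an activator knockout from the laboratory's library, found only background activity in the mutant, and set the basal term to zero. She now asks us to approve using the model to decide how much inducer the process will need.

The inducer estimate depends on that zero, which is not yet justified. A library deletion can extend into an adjacent gene. If this one damaged the dehydrogenase gene or its promoter, activity could vanish however high the true basal level is. I recommend the following work before approval.

1. Establish what was removed. Align the homology arms of the construction primers with the parent genome and mark everything between them. Sequence both cassette junctions if the primers are unknown.

2. Lay that interval over today's annotation, examining both strands for coding regions, promoters, ribosome binding sites and regulator binding sites. If the target and its controls are clearly spared, keep the strain.

3. If they are damaged, label the existing data as a combined disruption and withdraw them from the fit. Removing the marker cannot bring the lost bases back.

4. In that event, construct a deletion within the activator's coding region, preserve the intergenic DNA, and sequence the junctions. Where control elements are poorly defined, start one version just after the start codon and another farther in. Agreement supports regulation, while disagreement points to a local effect or a partly functional activator.

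5. Measure these strains together with the parent and a dehydrogenase knockout. Add knockouts of co-regulated genes to assess their contributions, and an unrelated knockout carrying the same cassette to reveal marker effects.

6. Calculate the dependent fraction as f = (parent − clean activator knockout) / (parent − dehydrogenase knockout). The basal share for the model is 1 − f. If other enzymes contribute differently without the activator, measure that background in a mutant lacking both genes.

7. Supply the activator alone on a plasmid. It should rescue a clean deletion, but it cannot mend a broken target.

The last two steps rest on general genetic reasoning, and the size of any error cannot be known beforehand. Refit the model with the verified value before choosing an inducer dose.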